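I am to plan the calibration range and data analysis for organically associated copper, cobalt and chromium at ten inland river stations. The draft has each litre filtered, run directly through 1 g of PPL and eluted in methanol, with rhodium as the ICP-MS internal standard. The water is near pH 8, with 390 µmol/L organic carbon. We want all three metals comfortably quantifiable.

Every number will come from one retained fraction. When parts of a target separate differently, that fraction gives low totals and skewed shares. A partly digested membrane complex can likewise leave a heavily labelled piece atop a centrifuge gradient, so its main peak misrepresents where binding occurs.

Here, charged ligands will escape with their metals. I would be calibrating for depleted extracts and probably recording chromium as undetected.

Loading river water at pH 2 retains roughly fourfold more organic matter, which outweighs dissociation and gives about twice the copper, four times the cobalt and tens of times the chromium. None of my stations approaches mid-estuarine salinity, where copper's gain disappears. I will specify acidification to pH 2 with trace-metal-grade HCl, then set standards and quantification limits from pilot extracts and acidified blanks.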